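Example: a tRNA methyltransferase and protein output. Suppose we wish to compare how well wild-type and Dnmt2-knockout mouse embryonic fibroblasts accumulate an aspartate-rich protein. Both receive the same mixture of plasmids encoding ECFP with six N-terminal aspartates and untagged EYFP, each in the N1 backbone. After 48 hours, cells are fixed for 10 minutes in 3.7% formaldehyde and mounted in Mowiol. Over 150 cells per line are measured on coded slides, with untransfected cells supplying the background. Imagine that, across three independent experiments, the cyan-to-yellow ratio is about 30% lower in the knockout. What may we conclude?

A transfected fibroblast generally takes up both plasmids and transcribes them from identical promoters. Each new reporter folds and matures over minutes to a few hours, then persists for many hours, so most molecules present at 48 hours are mature. Differences in uptake, growth and overall translation act on both colours and largely cancel.

The two reporters are nevertheless different proteins, and their folding, stability or detection might imitate a tag effect. However, any fixed difference applies in both lines and divides out. To explain the result, the knockout would have to shift the relative yield of two nearly identical proteins by 30%, independently of the tag. That is unlikely, although a tag-free pair or a tag swap would test it.

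The strongest candidate for such a shift is EYFP's sensitivity to pH and chloride, which could differ between living lines. During fixation, washing and mounting, however, the cells lose their ion gradients, and the reporters end up in the same buffered Mowiol. Ten minutes of fixation is too brief for appreciable turnover, and any fluorescence lost should be similar in both lines. The measurement thus preserves the accumulated protein while removing those physiological differences.

The reasonable conclusion is that the knockout line accumulates about 30% less aspartate-tagged reporter relative to the untagged reference. This is consistent with Dnmt2 methylation of tRNA-Asp supporting translation of aspartate runs. The ratio alone does not separate reduced synthesis from faster degradation, and firm attribution to Dnmt2 would require rescue.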